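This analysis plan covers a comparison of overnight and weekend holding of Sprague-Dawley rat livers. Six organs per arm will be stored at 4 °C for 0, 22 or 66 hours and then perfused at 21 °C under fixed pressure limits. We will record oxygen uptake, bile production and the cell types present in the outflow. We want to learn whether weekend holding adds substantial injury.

Collect the grading sample from the mixed reservoir after all three hours of recirculation, before flushing. The circuit should hold about 400 ml, with the first 100 ml of outflow already diverted. Compare arms using 100 × intact hepatocytes / all nucleated cells.

Timing matters because severe injury delays the appearance of intact hepatocytes. Judged on the opening outflow, weekend livers could seem nearly healthy while overnight livers seem badly hurt. As the measure has little validation, confirm that arms with higher shares consume less oxygen and produce less bile.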